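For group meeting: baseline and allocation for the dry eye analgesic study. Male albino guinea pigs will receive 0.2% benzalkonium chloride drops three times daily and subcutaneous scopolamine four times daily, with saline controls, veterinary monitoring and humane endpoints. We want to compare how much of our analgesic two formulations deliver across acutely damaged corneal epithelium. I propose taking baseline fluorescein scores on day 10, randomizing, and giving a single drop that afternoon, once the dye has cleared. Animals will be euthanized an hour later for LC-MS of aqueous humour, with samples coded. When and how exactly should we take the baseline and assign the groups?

The baseline needs to describe the barrier that the drop actually meets. Corneal epithelium repairs quickly, so scores taken days before dosing could mislead, but scoring and dosing on the same day largely removes that concern. Ten days of exposure might produce some adaptation, or injury ranging from punctate staining to open erosions. Your scores will show much of that variation before allocation.

Could staining appear without the intended injury? Healthy corneas can show some punctate uptake, and a dry surface can retain or pool dye, but saline controls and a consistent reading time give you the background. Conversely, junctions can leak without much visible staining, so the score is only a proxy for permeability. Randomization should distribute that hidden variation without favouring either formulation.

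Residual fluorescein is unlikely to matter after clearance and with LC-MS detection, and albino animals remove the concern about melanin binding. The timing of the induction treatments matters more. A recent benzalkonium chloride drop can itself enhance penetration or interact with a formulation, while scopolamine changes tear dilution and drainage. Both are manageable by keeping the intervals the same for every animal.

I would go ahead with day 10, and I am reasonably confident in the design. Score in the morning, before that day's first benzalkonium chloride drop, using a fixed fluorescein volume, a fixed reading delay under blue light, and a masked observer. Use one prespecified eye per animal. Rank the injured animals by score, pair neighbours in the ranking, and randomly assign one of each pair to each formulation, allocating saline controls separately in the same way. Dose that afternoon with pairs run back to back in random order, staggered so that each animal has the same intervals since its last induction treatments and is sampled at exactly one hour.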